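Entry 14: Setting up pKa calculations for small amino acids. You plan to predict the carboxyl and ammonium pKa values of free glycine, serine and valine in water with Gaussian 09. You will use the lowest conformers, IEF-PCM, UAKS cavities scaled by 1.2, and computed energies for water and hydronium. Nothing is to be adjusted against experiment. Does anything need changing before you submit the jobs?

Yes, change the solvent model for the final energies. This setup gives pKa values averaging about two units too high, and you have no fitted offset to absorb that. D-PCM removes most of the bias and cuts root-mean-square error by roughly 0.5–1 unit, but only when explicitly compensated for electron density outside the cavity.

Keep IEF-PCM with `6-31+G*` for optimization. Then run M06-2X/`6-311++G**` single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, putting `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` in the additional PCM section. Calculate pKa = ΔG/(2.303RT) − 1.74, where ΔG is the free energy of proton transfer to water.

If the values still look wrong, first confirm that `ICOMP=4` is present, since it supplies the compensation. Next, confirm that water and hydronium have the same settings as the amino acids. Do not reach for `6-311++G(2df,2pd)`, which usually increases the error, or ωB97X-D, with which compensated D-PCM does worse than IEF-PCM.

Individual errors of about two units are normal even with correct inputs. Report the compensated D-PCM values with that uncertainty.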